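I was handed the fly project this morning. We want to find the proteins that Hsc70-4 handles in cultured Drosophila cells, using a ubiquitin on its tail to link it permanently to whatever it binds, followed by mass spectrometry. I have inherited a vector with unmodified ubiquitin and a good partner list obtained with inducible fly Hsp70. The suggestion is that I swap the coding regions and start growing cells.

The swap is tempting, but success with a relative tells me little about this bait. Human HSC70 can lose essentially every hit when fused to wild-type ubiquitin, even though the very similar HSP70 tolerates it. Lysine 48 probably nucleates a chain that sends the whole catch to the proteasome. My bait is an HSC70 counterpart, so I should take that risk seriously.

I will therefore change lysine 48 to arginine first. I must remake the Hsp70 fusion as K48R too, or I could mistake a ubiquitin effect for a difference between chaperones.

Each bait needs a twin missing the last two glycines, and I need ubiquitin alone as well. Once blots show ladders for the active baits and none for their twins, I will prepare about twelve denaturing isolations of each.

Do I know that flies behave this way? I don't, since the evidence is from one human line and degradation is inferred. I could compare both variants' ladders with and without brief proteasome inhibition, though that diagnostic is untested. K48R remains my starting design.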